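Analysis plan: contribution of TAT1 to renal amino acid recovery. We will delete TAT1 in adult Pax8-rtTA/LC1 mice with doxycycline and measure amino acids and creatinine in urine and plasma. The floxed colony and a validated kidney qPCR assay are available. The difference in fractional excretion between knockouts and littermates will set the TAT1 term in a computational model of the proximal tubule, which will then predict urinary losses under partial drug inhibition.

Model inputs will come from days 35–36, after doxycycline on days 0–10 and 28–30. At two weeks, cortex may retain most of a stable transporter despite mRNA loss, which would shrink the fitted contribution. We will immunoblot cortical membranes separately, seeking about 90% depletion, calculated as 1 − (normalized knockout signal/normalized control signal). Because spare capacity can conceal defects, groups matched for induction age will receive isocaloric 18% or 40% casein from day 28. This timing rests on one other transporter, so pilot blots at two, four and five weeks will check it.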